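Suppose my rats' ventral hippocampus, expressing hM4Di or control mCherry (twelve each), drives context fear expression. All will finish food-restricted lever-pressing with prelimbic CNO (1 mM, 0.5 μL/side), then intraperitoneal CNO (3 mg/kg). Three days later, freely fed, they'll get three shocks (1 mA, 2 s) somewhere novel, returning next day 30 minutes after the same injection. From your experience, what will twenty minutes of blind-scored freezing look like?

I have no bench experience to draw on, but we can reason it through. If both groups froze alike despite good histology and normal control freezing, I'd first ask whether the last injection actually silenced the neurons, since mCherry shows expression but not function. Earlier CNO could have desensitised hM4Di. However, the prelimbic infusion reaches only a subset of terminals, and the systemic dose comes four days before the fear test. Most of the receptor response would have to stay lost long after the drug had cleared, which is unlikely after brief exposure of an overexpressed, continually replaced receptor. That gap also means conditioning takes place drug-free.

Next I'd consider a ceiling, because three 1 mA shocks produce strong fear and could conceal partial suppression. To erase the difference, though, both groups would need to remain near maximum throughout. Twenty unshocked minutes usually allows freezing to decline, so any ceiling should mainly affect the opening minutes.

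Finally, clozapine formed from CNO could reduce movement and pass for freezing. At 3 mg/kg, sedation strong enough to mask the effect is unlikely, and both groups have the same dosing history.

Given your premise, I expect the hM4Di rats to freeze less than the mCherry rats, without losing freezing altogether. Assuming the usual couple of minutes of exploration before the first shock, my rough estimate is that controls will peak at 50–80% within the first five minutes and drift towards 20–40% by the end. The hM4Di curve should run lower, perhaps by a third to a half, with the clearest separation early to midway and some convergence as controls extinguish. Run it as planned, and score in two-minute bins so that you can see this time course.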